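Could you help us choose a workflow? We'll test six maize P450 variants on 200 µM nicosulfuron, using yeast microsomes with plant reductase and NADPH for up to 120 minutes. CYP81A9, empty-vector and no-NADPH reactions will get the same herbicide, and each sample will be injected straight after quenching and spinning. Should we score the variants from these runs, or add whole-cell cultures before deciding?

Breakdown in an acid quench needn't trouble you, since you inject immediately. Judging enzymes by just one type of assay does give me pause, because the setup itself can hide turnover. Microsomes can miss pinoxaden or clodinafop oxidation, so unvalidated substrates need 24-hour feeding after a negative. Cells can miss nicosulfuron oxidation, probably by admitting too little.

Such errors require a mismatch between substrate and format, and you have none. Your membranes have no cell envelope around them, nicosulfuron hydroxylation is detectable in microsomes, and CYP81A9 checks that exact reaction in every run.

Score from the microsomes and skip the cultures. With CYP81A9 giving product, count a variant as active if it makes NADPH-dependent m/z 427 above the empty-vector level, confirmed by accurate mass and fragmentation. Report the rest as having no detectable activity.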